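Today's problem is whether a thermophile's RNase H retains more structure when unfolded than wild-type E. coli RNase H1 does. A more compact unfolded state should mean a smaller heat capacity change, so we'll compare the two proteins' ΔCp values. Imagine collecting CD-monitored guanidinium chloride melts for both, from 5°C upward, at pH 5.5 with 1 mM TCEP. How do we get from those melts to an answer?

Your comparison rests on the E. coli reference. Below 15°C its apparent ΔG flattens out, an effect requiring cysteine 63 even under reducing conditions. Include those temperatures and its ΔCp drops, which could mask the difference you're seeking.

Fit its Gibbs-Helmholtz curve from 15°C up, a restriction already in use though not shown to be more accurate. Check the thermophile separately, comparing replicates at 5°C and 10°C with the prediction interval from five or more warmer temperatures. Then calculate the ΔCp difference with and without cold data, and state whether your structural conclusion survives both.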